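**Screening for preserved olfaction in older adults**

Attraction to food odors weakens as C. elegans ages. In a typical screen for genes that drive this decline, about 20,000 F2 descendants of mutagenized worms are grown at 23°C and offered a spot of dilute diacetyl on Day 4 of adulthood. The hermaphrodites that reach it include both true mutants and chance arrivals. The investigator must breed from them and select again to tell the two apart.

Preparation for breeding begins four days before selection. Expose the animals to 25 µM FUdR from 48 until 72 hours after egg preparation, then wash them onto seeded, drug-free NGM. Select at 144 hours without sodium azide, and mate the pooled animals with unmutagenized Day 1 males. Repeat the cycle on their F2, in which recessive phenotypes reappear.

The males replace self-sperm, which are nearly exhausted at this age. The pulse can increase the number of progeny that mating produces. Withholding FUdR to protect fertility may therefore reduce recovery, even though the drug is best known for preventing eggs from hatching. Withdrawal is part of the method, and no benefit is established for longer exposure, earlier larval treatment, or mating after Day 4.

Because supporting evidence is sparse, size the screen from a wild-type pilot covering all four combinations of pulse and mating. Record both viable brood size and the proportion of fertile animals. At other temperatures, treat from roughly late L4 to young adulthood and repeat the pilot. The drug may confound screens for germline or DNA replication phenotypes.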